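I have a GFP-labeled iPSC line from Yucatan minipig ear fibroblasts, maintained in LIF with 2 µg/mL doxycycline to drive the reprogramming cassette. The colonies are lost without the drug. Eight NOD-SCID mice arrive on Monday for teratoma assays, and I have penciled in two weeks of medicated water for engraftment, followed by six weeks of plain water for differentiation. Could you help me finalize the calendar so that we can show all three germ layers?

Keep the mice on 2 mg/mL doxycycline water until each tumor approaches 10 mm, within humane limits. Budget about seven weeks. Your cells may still need the transgenes after engraftment, so your draft schedule could leave nothing to section.

Once a tumor reaches size, give plain water and measure daily, since its diameter can halve within a week. Harvest on day seven, or sooner if it halves or falls to 5 mm. Markers of all three germ layers can already be detectable then. These timings rest on one line, so let your calipers guide you.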